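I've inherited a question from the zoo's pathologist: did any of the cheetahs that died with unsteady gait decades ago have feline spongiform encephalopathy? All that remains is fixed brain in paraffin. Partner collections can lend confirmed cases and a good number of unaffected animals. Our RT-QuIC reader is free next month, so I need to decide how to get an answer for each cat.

My instinct is to load plenty. After dewaxing, inhibition shouldn't be the obstacle at 10⁻² or 10⁻³, but false signal could be, depending on the lab.

Rerunning might shake off chance reactions, yet prions picked up during sectioning could keep appearing. So I need a new blade for trimming each face, another for collecting, and equally clean recuts of anything suspicious.

With that settled, I'll titrate confirmed cats against dozens of similarly prepared negatives and report at the one best-separating dilution. I'll try 10⁻⁴ tissue (a thousandfold dilution of 10% homogenate), remembering that this human-derived value may not suit cheetahs.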